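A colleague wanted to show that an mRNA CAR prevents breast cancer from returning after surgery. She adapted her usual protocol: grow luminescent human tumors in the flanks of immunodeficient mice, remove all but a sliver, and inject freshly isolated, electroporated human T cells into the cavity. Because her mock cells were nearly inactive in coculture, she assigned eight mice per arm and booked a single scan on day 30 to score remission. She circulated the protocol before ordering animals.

Scoring day-30 remission is customary, but it assumes that most controls relapse. After such complete surgery, local unexpanded mock cells can eliminate roughly 80–100% of subcutaneous tumors, so a working CAR could look useless. She should scan postoperatively and on days 2, 4, 6 and 8, making change in log signal against same-donor mock cells her primary comparison. Expanding the cells for about five days may also reduce control cures. These expectations rest on limited glioblastoma evidence, so a pilot should confirm that her CAR acts before mock regression begins.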